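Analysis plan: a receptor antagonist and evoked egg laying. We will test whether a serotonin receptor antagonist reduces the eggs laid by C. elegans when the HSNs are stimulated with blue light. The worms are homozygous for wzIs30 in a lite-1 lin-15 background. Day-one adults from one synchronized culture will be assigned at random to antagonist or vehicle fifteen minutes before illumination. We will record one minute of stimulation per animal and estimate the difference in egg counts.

Two copies of wzIs30 disrupt HSN development in some animals. That threatens comparisons between groups that could differ in susceptibility, such as a mutant and its wild-type control, and it is the reason such comparisons use heterozygous cross progeny. Here, one culture is divided at random in adulthood, after the HSNs have developed. Treatment cannot have influenced that development, and any malformed neurons fall into the two arms by chance. We will therefore use the homozygous stock directly and make an ordinary two-group comparison.

1. We will pick late L4 hermaphrodites and keep them on all-trans retinal for 24 hours. Siblings kept without retinal will show whether laying depends on channelrhodopsin activation.
2. We will remove injured animals before assignment, then randomize about 20 worms to each arm. Nobody will exclude a worm for responding poorly.
3. Both arms will receive the same solvent concentration, handling and exposure time. We will stagger dosing and intermix the testing order so that age and lamp drift favor neither arm.
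4. Each worm will receive 60 seconds of blue light at a fixed intensity. A scorer unaware of treatment will record the egg count and the time to the first egg.
5. The primary result will be the antagonist mean minus the vehicle mean, with a 95% confidence interval obtained by resampling animals within each arm. If we repeat the assay on other days, we will randomize and compare within each day.
6. We will also report latency and the fraction of nonresponders. Worms that lay nothing will count as zero eggs, with latency recorded as exceeding 60 seconds.

A lower count in the treated arm will be read as an acute effect of the antagonist on evoked laying in this strain. The assay alone will not establish which receptor or cell the compound acts on.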